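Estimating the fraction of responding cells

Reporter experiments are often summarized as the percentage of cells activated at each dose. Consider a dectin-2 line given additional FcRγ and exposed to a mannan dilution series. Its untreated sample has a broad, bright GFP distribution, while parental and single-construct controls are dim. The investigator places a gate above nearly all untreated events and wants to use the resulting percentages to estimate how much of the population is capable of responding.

Such a gate assumes that untreated cells are at rest. In an adaptor-sensitized line, many are probably responding already to high-mannose glycans on cells or in serum. The gate then sits too high and classifies active cells as nonresponders.

The reference population must therefore be tested first. Parallel cultures receive 25 mM mannose, 25 mM galactose or no supplement for about 48 hours, followed by a 16-hour mock stimulation. The long exposure lets existing GFP decay. A decline with the competitor mannose, but not with nonbinding galactose, supports self-recognition, provided mannose spares an unrelated pathway such as dectin-1. The mannose culture is then a closer approximation to rest, although blocking may be incomplete. Support for this behavior is limited, and other lines and lectins require their own tests.

A large responding fraction also says little about how well cells distinguish doses. Extra adaptor can increase brightness and lower the EC50 while widening each distribution enough to lose information. Comparing the variance of per-dose means with the mean of per-dose variances shows whether noise has outgrown signal.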